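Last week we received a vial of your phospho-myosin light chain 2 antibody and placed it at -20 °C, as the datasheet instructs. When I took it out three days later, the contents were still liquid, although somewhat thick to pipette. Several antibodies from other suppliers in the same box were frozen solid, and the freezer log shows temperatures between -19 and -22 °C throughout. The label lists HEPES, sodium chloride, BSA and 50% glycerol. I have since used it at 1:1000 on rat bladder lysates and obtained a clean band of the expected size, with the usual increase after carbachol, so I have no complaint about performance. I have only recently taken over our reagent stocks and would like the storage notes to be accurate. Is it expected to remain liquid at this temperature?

Yes, it is expected to remain liquid. The 50% glycerol lowers the freezing point below your freezer's range and also makes the solution thick. This is intentional, as it lets you use the antibody repeatedly without freeze-thaw damage. The antibodies that froze most likely contain little or no glycerol, and your clean band and carbachol response show that this one is working properly.

For your storage notes, I suggest:

1. Store at -20 °C in the original vial. The contents normally remain liquid and do not need aliquoting.
2. Use a manual-defrost freezer, and avoid -80 °C, where the solution will freeze.
3. Keep the vial in a cold block during use, spin it briefly before opening, and pipette slowly for an accurate volume.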